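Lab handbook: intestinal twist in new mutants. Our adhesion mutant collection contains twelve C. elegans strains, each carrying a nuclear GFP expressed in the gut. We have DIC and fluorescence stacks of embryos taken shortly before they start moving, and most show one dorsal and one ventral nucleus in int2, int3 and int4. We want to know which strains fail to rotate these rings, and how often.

Score cell boundaries in all twelve strains. Nuclei can lie dorsal and ventral while their cells remain left and right, making almost complete failure look minor.

1. Cross in intestinal and general membrane reporters of different colours to show cell edges and neighbouring tissues.
2. Collect confocal stacks at about 395–440 minutes, before movement interferes. Confirm this window in wild type, where some rings will be incomplete.
3. Reslice each ring transversely. Locate the ventral neurons and the hypodermis between the dorsal muscle quadrants, because these define the midlines.
4. Call rotation only when both boundaries have moved the same way, centring one cell dorsally and one ventrally. Boundaries near the midlines mean no rotation, and one shifted edge may just be interdigitation.
5. Follow left/right identity about every eight minutes from before 340 minutes, because reversed rotation also gives a dorsal/ventral pair. Normally the right cell goes dorsally.
6. Record three- or four-cell second rings separately, since they reflect failed intercalation.
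7. Include unc-6 to check your scoring, which should detect nearly universal int3 and int4 failure.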